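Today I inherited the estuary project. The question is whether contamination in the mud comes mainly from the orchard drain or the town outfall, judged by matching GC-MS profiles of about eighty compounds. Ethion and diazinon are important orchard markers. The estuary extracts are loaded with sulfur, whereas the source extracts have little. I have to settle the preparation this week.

Uneven losses could point me to the wrong source. My instinct is to protect the markers by choosing tetrabutylammonium sulfite, but that can halve other peaks, and copper's bad name comes from powder. Coarse granules should retain over four fifths of both markers. I'll take 10–40 mesh copper through concentrated hydrochloric acid and triple washes of ultrapure water, methanol and dichloromethane, dose every extract until additions stay shiny, and refrigerate overnight. Only solvent evidence supports this, so I'll spike estuary extract and exclude poorly recovered compounds before matching profiles.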